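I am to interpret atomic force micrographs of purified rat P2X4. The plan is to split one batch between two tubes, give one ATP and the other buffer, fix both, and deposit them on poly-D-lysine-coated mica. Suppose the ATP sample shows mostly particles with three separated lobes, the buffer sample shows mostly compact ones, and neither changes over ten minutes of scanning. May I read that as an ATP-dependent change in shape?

P2X4 on polylysine makes me pause. When this channel is stuck to that coating and then given ATP, it can need minutes and high doses for a change that takes seconds under other conditions. The surface may be responsible, though pH and ATP delivery may explain much of the gap. If I were waiting for live channels to respond under the tip, an uneventful movie would be hard to interpret.

But the order of the steps settles it. These channels meet ATP in a tube and are fixed before they touch the mica. Nothing has to respond on the surface, and ten minutes without change is just what I expect from fixed protein. Polylysine suits this job because it holds the particles still. Uncoated mica would let many of them wander, with no benefit to my question.

So I can do the ordinary analysis.

1. I will confirm that both tubes get the same buffer, fixation and deposition, and that both are scanned with the same settings.
2. I will define compact and lobed particles before looking at which sample is which.
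3. I will score every intact, isolated particle in several fields, since picking only the nicely lobed ones could exaggerate the difference.
4. I will inspect single particles and averages made without imposed symmetry, so that the three lobes are not a product of my processing.
5. I will compare the lobed fraction between the two samples.

The images describe the population as it was captured by fixation. Time spent scanning says nothing about how quickly the channels changed, so I will attach no rate to it.

If the excess of lobed particles holds up through those steps, I will report an ATP-dependent shape change and keep the polylysine preparation.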